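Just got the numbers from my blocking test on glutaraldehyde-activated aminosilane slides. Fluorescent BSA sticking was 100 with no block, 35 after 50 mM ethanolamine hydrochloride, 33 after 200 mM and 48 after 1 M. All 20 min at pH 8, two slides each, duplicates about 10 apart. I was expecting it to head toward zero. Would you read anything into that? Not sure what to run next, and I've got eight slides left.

I'd read that as a block that removes about two thirds of the binding and has leveled off by 50 mM. With duplicates 10 apart, 35 and 33 are indistinguishable, and 48 is only a hint that 1 M is worse.

The remainder is most likely BSA adsorbing noncovalently. Ethanolamine caps aldehydes but leaves a surface that protein can still stick to, so I wouldn't expect zero. Incomplete capping is less likely but still possible, since more hydrochloride also means more salt, which might slow capping, though that's uncertain for ethanolamine on a surface. Slide fluorescence could also contribute, since glutaraldehyde layers can glow, particularly in the green.

Use the eight slides as four pairs: no block, 50 mM for 20 minutes, 50 mM for two hours, and 50 mM for 20 minutes followed by 1% unlabeled BSA for an hour. Scan each before adding fluorescent BSA so that you can subtract its background. After the usual reading, wash them all for 15 minutes in PBS with 0.1% Tween 20 and an extra 0.5 M NaCl, then rinse with water and rescan at the same settings.

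If the wash or unlabeled BSA lowers the signal, adopt that step, and if two hours helps, just block longer. Should none of them work, try casein or an amino-PEG block on the next batch. Stick-on well gaskets would let you fit several conditions on each slide and keep some spare. With room to spare, repeat 1 M beside 50 mM plus 0.95 M NaCl. If both block worse than 50 mM alone, salt is contributing.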